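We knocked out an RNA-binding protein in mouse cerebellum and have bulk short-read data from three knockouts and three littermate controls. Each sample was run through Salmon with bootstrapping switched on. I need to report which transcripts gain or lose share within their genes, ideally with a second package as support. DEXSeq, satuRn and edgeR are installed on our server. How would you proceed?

Lead with edgeR's diffSplice, version 4.6 upward. Uncertain read assignment inflates variance, so first divide every transcript's counts by the overdispersion that catchSalmon reports, then filter, normalize and fit with glmQLFit. You get good power and controlled error, whereas satuRn will probably stay silent with three animals per genotype.

For support, give DEXSeq those same scaled counts, trusting only its gene-level tests. Scaling also helps limma but won't rescue DRIMSeq. If you try satuRn, use unscaled estimates, since scaling harms its ordering. These patterns haven't held everywhere; inspect your diffSplice t-test P-values for a flat distribution with one spike near zero.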